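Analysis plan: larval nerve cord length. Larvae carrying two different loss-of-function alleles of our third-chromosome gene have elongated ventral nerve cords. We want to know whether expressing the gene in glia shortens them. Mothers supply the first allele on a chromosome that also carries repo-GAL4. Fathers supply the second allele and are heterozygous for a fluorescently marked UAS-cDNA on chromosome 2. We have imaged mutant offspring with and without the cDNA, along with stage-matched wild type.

A rescue comparison can mislead when only the rescued animals carry the driver, because repo-GAL4 disrupts repo and can itself worsen a mutant phenotype. In this cross, every mutant inherits one driver copy with its maternal allele. Any driver effect is therefore present in both groups, and the ordinary sibling comparison is valid.

We will subtract the mean cord length of mutants with the cDNA from that of their mutant siblings without it, and report the difference with a 95% confidence interval. Wild type will show how much elongation remains. No additional driver cross is needed.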